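Why might water from an antibiotic-treated fish tank look untreated? Its bacterial community does shift during low-dose exposure, but can resemble controls a week after dosing ends, possibly because the water is continually replaced. A measurement reflects both what happened and whatever has been taken away since.

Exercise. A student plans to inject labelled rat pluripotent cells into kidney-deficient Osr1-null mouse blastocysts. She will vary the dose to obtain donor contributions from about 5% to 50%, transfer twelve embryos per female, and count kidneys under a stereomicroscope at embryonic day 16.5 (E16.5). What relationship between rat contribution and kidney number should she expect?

Solution. Her litters, like the tank water, can lose the informative part of their contents before sampling. Kidney rescue happens to require around 30–40% rat cells in the tail, a level at which embryos reportedly fail to survive past E14.5. She should expect the top of her range to be missing and the remainder to lack kidneys, falsely suggesting that contribution makes no difference.

She should move the count to E13.5, confirm viability and genotype, and measure each tail's labelled fraction by flow cytometry. Plotted against that fraction, kidneys should appear among the strongest chimeras, although her exact threshold may differ. To see later development, she should grow those kidneys for five to seven days on filters in DMEM with 10% serum.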